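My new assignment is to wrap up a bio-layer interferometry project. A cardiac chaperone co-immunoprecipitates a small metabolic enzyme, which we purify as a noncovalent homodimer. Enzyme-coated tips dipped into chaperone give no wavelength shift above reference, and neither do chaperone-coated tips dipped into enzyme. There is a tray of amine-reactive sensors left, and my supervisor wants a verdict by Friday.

What have these tips never displayed? They have probably never shown a lone subunit, whose contact face the chaperone could reach in lysate. Swapping partners leaves that face covered.

I'll couple enzyme lightly, dip into 10 mM glycine for 30–60 seconds (pH 3 first, toward 2 if necessary), and return to buffer. I need to see about half the loading signal remain before retrying the chaperone wells. Otherwise, another blank settles nothing. Nobody knows how often this rescues a hit, so I'll trust only dose-dependent binding that an unrelated acid-treated protein doesn't reproduce.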